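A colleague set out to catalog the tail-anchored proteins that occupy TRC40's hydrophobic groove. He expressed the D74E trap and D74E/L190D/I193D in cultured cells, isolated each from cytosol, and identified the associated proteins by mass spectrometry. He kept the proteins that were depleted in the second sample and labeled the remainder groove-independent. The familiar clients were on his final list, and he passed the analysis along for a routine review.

Most people would start with the same filter, treating the mutant as an empty groove. However, charged substitutions can shift what the groove accepts. This mutant sheds ordinary clients while retaining or enriching golgins with a central transmembrane histidine, so recovering familiar clients does not validate the rejections.

He should reopen the rejected list and read the transmembrane segment of every tail-anchored protein enriched over empty vector. Central histidines identify the likely exceptions. Pathway redundancy does not, because clients with alternative routes can still need the groove for trapping.

He should then run D74E/L190K/I193K beside the other two baits, normalize prey to bait, and compare each mutant with D74E in both directions, confirming by blot. Proteins lost with aspartates keep their assignment. Those retained with aspartates and lost with lysines become probable charge-sensitive groove binders. Only those surviving both substitutions should be proposed to bind another way, perhaps through chaperoning.

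The histidine clue comes from a few related proteins with overexpressed bait. Mutating that residue would test whether it actually causes retention.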